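On a western blot, the band for total GSK3β can fade after cells receive the inhibitor CHIR99021, though nobody knows why. That band is the usual divisor for the enzyme's phosphorylated form, so phosphorylation can appear to increase with nothing gained. The cure is to judge each band against an independent loading control.

My other reading concerned MRI of liver iron. Scaling liver signal to muscle is meant to remove scanner variation, but on a stable machine it can add noise, possibly because muscle responds weakly to fast pulsing. In both cases, a supposedly passive reference contributes changes of its own.

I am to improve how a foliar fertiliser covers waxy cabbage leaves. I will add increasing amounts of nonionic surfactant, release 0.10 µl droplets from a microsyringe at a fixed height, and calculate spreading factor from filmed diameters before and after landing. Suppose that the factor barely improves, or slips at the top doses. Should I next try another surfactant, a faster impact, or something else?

Before changing the experiment, I should take the fraction apart. The landed diameter is my phosphorylated band or liver signal, and the falling diameter is my total enzyme or muscle. As on the blot, treatment may shift the reference, but in the opposite direction. Pipetted organosilicone droplets can be inflated by bubbles, more commonly at high doses, so their spreading factor can fall while they wet more leaf. Whether my syringe and surfactant do this remains to be checked. If they do, I might abandon an additive that works.

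Fortunately, I have an independent standard in the liquid volume. I will reopen the films, look for bubbles, and plot falling diameter and wetted area separately against dose. Pure liquid should measure 0.576 mm, and air should show up as an excess beyond the scatter of surfactant-free controls. Either way, I will rank the mixtures by settled area A at equal volume, confirm the order with bubble-free droplets, and use √(4A/π) divided by 0.576 mm wherever I need a dimensionless number.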